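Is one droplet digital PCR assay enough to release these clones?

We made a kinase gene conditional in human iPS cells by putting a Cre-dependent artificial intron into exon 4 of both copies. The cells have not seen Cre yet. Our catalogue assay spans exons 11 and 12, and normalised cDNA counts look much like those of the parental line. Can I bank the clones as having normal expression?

Best answer: People usually accept a catalogue assay, but yours counts defective messages along with intact ones, however precise the droplets are. The inserted intron's donor can splice straight to exon 5, discarding the part of exon 4 behind the cassette, which I will call B. At an affected locus, some transcripts can lose B before Cre, and essentially all may do so afterwards.

Add an assay spanning B and exon 5. Run both assays on parental, untreated and Cre-treated cells, divide each concentration by that of a reference transcript, and express the ratios as percentages of parental. A lower percentage at the B junction supports skipping. To confirm it, amplify from exon 3 to several later exons and sequence even faint bands, looking for a product shortened by B.

Before banking, verify that B's length is not divisible by three and that its loss creates an early stop. Otherwise, move the insertion, because functional protein could survive Cre. Reports in human cells are mixed and the frequency of skipping is unknown, so let your own clones settle it.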